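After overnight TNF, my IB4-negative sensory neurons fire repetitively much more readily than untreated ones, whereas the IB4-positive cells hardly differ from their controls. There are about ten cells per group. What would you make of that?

My best guess is that TNF really does preferentially sensitise your IB4-negative cells, which include the peptidergic nociceptors. With ten per group, though, an effect in one class and none in the other doesn't establish a difference, so test the treatment by IB4 interaction, accounting for animal.

I'd consider these explanations, in order:

1. The classes respond differently, perhaps through TNF receptor signalling or the channels it modulates. Staining for phospho-p38 after 15–30 minutes of TNF would help show whether both detect it.
2. Spike count misses the change in IB4-positive cells, which tend to have higher thresholds and delayed firing. Compare rheobase and responses to one-second ramps, and check that your steps go high enough.
3. The IB4-negative groups contain different cells. That class includes large myelinated neurons, so a few extra small cells in the TNF group could mimic sensitisation. Compare capacitance and spike width in your existing data.

Next I'd repeat it blind in size-matched cells from a common holding potential, aiming for about 20 per group across at least four or five animals, with vehicle on sister coverslips. Keep NGF constant, since it acts mainly on the IB4-negative population. If the difference holds, TNFR1 blockade or a p38 inhibitor during the incubation is a sensible first test of mechanism.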